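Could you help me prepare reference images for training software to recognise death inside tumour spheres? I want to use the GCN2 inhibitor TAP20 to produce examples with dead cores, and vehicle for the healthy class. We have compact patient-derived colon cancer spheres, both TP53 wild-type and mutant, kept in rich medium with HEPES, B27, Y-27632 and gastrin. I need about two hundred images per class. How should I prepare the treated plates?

You are relying on a treatment to produce death on demand, in cultures routinely given a protective drug. Such protection doesn't necessarily end with the stress it was added for, so treated samples can emerge looking just like controls.

In your medium the protector is Y-27632, which can prevent virtually all the core death caused by inhibiting GCN2. If you label images by treatment, your "dead core" class could fill with living spheres, and you would blame the software for failing to separate them. Support for this effect is limited and not all labs' results agree, so try one plate before making the whole set.

Start with the wild-type cultures, as loss of TP53 function appears to let cells escape. Grow spheres for about three days and wash out the Y-27632. Then apply 5 µM TAP20 or vehicle, each with and without the supplement, in your normal rich medium. Compact spheres don't need starving. Check that withdrawal alone changes neither survival nor shape, which your software might otherwise learn. At 72 hours, stain live and dead cells and confirm core apoptosis with cleaved caspase-3.

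Should both drug arms stay healthy, check that your TAP20 suppresses starvation-induced ATF4. Glutamine restriction is an unreliable source of positives, with some labs seeing protection instead. If dead cores appear only after washout, produce both image classes without Y-27632.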